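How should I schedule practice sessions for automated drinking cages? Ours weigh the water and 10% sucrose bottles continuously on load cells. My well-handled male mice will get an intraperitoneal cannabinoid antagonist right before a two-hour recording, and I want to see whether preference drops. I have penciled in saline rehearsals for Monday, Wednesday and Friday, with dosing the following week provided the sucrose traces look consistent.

Make the rehearsals daily, right up to dosing, and watch the water trace. Unfamiliar injections, saline included, can make handled mice drink extra water. Preference falls while sucrose traces stay consistent, so your check could pass unprepared animals. This response can survive alternate-day practice but tends to fade with consecutive injections.

Budget roughly two weeks, injecting just before each recording. Proceed when water and preference on injection days match uninjected levels, perhaps three days running, and use those days as baseline. Evidence for this schedule is thin, so extend it if water remains high.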